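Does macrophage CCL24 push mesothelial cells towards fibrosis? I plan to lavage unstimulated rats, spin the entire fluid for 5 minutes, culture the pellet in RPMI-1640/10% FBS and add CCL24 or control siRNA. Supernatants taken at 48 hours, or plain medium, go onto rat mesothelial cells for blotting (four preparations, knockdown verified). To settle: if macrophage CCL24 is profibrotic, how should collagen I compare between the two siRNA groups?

Let's start with what lands in the dish. An unstimulated rat gives roughly 10–20 million peritoneal cells, perhaps 60–80% of them macrophages, with eosinophils, mast cells and lymphocytes making up most of the rest. Could we be crediting macrophages with their neighbours' secretions? Against plain medium we could, because everything secreted counts. Between the siRNA groups, however, the cell mixture is the same and only CCL24 is targeted. To mislead us about its source, the minority would have to make several times more CCL24 per cell than macrophages and also take up the siRNA. That is unlikely, since resident macrophages are good producers, and a macrophage stain will confirm their share.

Next we set knockdown speed against secretion. Silencing takes roughly 12–24 hours, and chemokine released before then stays in the medium. If secretion is otherwise steady and then falls by 80%, our 48-hour supernatant holds about 40–60% of the control amount. The contrast is smaller than the mRNA result would suggest, but it points the same way.

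Would that remainder saturate the mesothelial cells? As a rough guess, a million cells per millilitre might yield 1–10 ng/mL, or about 0.1–1 nM. Chemokine receptors typically respond around the low nanomolar range, so we would probably need tenfold more or higher before halving the dose became invisible. An ELISA on the transferred supernatant will show the actual reduction, and changing the medium after transfection would widen it if necessary.

So, if macrophage CCL24 is profibrotic, we expect less collagen I with CCL24-siRNA supernatant than with control-siRNA supernatant, relative to the loading control. The drop will probably be partial, leaving collagen above the plain-medium level, because some CCL24 and the other secreted factors remain.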